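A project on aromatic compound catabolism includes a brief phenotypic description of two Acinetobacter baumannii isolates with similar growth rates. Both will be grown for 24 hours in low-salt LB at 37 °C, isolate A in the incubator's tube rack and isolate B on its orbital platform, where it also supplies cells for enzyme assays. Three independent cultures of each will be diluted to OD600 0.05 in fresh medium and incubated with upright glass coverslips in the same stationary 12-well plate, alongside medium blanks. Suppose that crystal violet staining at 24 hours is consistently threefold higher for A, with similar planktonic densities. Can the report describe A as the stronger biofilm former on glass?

We want to attribute a threefold difference in staining to the isolates, so we need to see what else differs between them. Within the assay, very little does. The plate, medium and glass are shared, the blanks cover background staining, and upright coverslips largely exclude cells that merely settle. Similar growth rates and planktonic densities make a simple growth advantage unlikely.

Now we go back a day. A sat in a tube rack while B was shaken, so A spent 24 hours in an oxygen gradient, with an undisturbed air–liquid interface where A. baumannii can form a pellicle. B was aerated and mixed. The inocula may therefore differ in growth phase, pili, surface adhesins and matrix, and A may bring ready-made aggregates. Matching OD600 equalises turbidity but none of those properties.

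Could 24 hours in the same plate erase that history? Going from OD600 0.05 to roughly 1 or 2 takes only four or five doublings. Expression can reset in that time, but attachment begins in the first hours, while cells still carry their old surfaces, and an early lead can persist in the attached biomass. Any adherent variants enriched by static growth would also pass their phenotype on. We cannot say how large this effect is in these isolates, but threefold is not too large to be plausible. Nor do the three cultures help, since each repeats the same pairing of isolate and growth condition.

So we cannot yet call A the stronger biofilm former, because there is a real risk that we would be describing the difference between the rack and the shaker. We should grow both sets of starter cultures side by side on the orbital platform, in matching vessels and volumes, and then run the assay as planned. If A still stains more strongly, the description is justified for those conditions.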